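A hasty observer of an overactive fly synapse would take each spontaneous electrical pulse for the discharge of one transmitter vesicle. Several probably discharge together, so this yardstick is too big and vesicle counts based on it are too small.

Similarly, Candida yeast lacking a wall-splitting enzyme remain connected in rich broth. A cytometer records each chain as one unusually bright cell. Both measurements confuse a bundle with its members.

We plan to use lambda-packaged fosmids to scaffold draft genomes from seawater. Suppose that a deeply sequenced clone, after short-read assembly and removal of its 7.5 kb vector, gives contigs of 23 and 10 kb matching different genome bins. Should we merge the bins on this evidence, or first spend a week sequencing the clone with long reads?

Merging counts one clone as one molecule of source DNA, and hidden joining defeats such counts. The clone stands for the pulse or chain, and inserts for vesicles or cells. Two species could become one genome.

Choose long reads. The circle may run vector, first insert, vector, second insert, with the identical vectors collapsed by assembly and then discarded. Length cannot decide: 33 kb of insert makes 40.5 kb with one backbone and 48 kb with two, and lambda accepts roughly 38 to 52 kb.

Keep the vector in the new assembly, and require reads spanning every backbone into unique sequence on both sides. Confirm with an enzyme cutting only once per backbone, which would give 30.5 and 17.5 kb fragments from a double construct. Use the link only if the contigs join without intervening vector.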